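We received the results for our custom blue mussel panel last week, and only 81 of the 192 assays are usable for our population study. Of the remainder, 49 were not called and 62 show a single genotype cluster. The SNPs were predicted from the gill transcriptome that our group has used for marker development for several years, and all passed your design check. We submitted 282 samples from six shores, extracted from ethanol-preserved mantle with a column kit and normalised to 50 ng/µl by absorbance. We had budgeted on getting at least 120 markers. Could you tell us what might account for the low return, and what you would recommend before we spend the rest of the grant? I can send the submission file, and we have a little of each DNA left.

The likeliest cause is designing from transcripts, and 42% usable is not unusual for mussels. A design check assesses the submitted sequence, but cannot confirm that a SNP is real or that genomic DNA matches it.

The 49 uncalled assays probably span introns or have variants under their primers, which are very common in Mytilus. Among the 62 single clusters, heterozygous ones suggest merged paralogues, while homozygous ones suggest false SNPs or alleles absent from your shores. Check whether the transcriptome animals could have included M. trossulus or M. galloprovincialis.

DNA quality is less likely if the 81 work across nearly all samples. If the same samples repeatedly fail, measure a dozen by fluorescence, since absorbance can overestimate DNA, and clean up or re-extract poor ones.

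Before spending more, please send the submission file and align all 192 sequences to a Mytilus genome. If introns and multiple hits are concentrated among the failures, filter replacements accordingly. Exclude contigs with no mussel match, since gill also carries microbial RNA. If no pattern emerges, pooled genomic sequencing of your mussels would give better candidates.

Draw replacements from untried contigs or new sites on the uncalled ones. Use the single-cluster contigs last, since their other SNPs often rest on the same misleading reads. Mussels are so variable that uncalled contigs may fail again, so track those separately.

You need 39 more markers, so I would trial about 120 screened candidates on 24 mussels spanning the six shores, then run only the successes. Also check the 81 for heterozygote deficits, because null alleles could bias your population analysis.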